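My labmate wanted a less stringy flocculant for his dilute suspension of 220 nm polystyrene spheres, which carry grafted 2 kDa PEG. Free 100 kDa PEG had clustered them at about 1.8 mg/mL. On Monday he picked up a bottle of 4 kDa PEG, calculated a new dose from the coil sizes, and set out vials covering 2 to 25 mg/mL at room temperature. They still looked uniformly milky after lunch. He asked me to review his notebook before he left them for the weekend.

Rescaling by coil size is the standard move, but it falls far short for PEG-grafted spheres, possibly because small coils enter the coating. Chains of 2–8 kDa need around 40–50 times the 100 kDa dose by mass, which here means 70–90 mg/mL. Even his strongest vial holds only about a third of that, so waiting is unlikely to help. I recommend starting again with a 300 mg/mL stock, spanning 40–150 mg/mL alongside a blank, and watching for prompt sedimentation. Since the ratio is only loosely established, he should refine around the first vial that settles.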